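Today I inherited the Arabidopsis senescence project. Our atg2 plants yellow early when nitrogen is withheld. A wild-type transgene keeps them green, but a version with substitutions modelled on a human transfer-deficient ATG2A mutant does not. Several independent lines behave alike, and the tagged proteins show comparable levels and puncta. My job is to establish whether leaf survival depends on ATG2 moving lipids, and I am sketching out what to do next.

I should test the altered plant protein for membrane tethering before assigning the yellowing to transfer. Puncta tell me it arrives somewhere, but leave open whether it grips a second membrane. Some human ATG2A transfer mutants may be poor tethers. That rests on scant in vitro evidence, so I cannot assume either outcome in plants.

First, I will look for relevant tethering measurements on these exact Arabidopsis substitutions. Results for the human counterpart will not suffice.

Failing that, I will purify both versions and compare how many fluorescent liposomes they draw onto membrane-bearing beads. I need a range of doses, as a saturated assay could make unequal proteins look alike. I also need a sample with no protein, particularly if I use native vesicles that might stick to liposomes on their own.

Next comes transfer, keeping lipids, vesicle sizes and partner proteins identical. My donors will carry NBD lipid and rhodamine lipid at 2% each, and I will divide NBD emission by its value after dissolving the membranes in detergent. Skipping straight to this assay would leave me stuck, because weak tethering itself slows transfer.

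For transfer on beads, I must account for bound donor. I will take R = (NBD signal − bleed-through) / rhodamine signal, then divide by the no-protein R. Anything reliably above one indicates dequenching beyond mere binding. Should I measure lipid left after washing, I will check that ATG2 washes away and back the result with dequenching.

If tethering holds up and transfer fails, the plants support a transfer requirement. If tethering drops, or purification defeats me, I can say only that these residues matter beyond targeting, through transfer, tethering or both. Growing more lines would not separate those explanations.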